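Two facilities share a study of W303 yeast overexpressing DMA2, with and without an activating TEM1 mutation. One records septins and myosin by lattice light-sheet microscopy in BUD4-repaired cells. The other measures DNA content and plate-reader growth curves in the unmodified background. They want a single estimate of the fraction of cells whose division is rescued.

Ordinarily one merges these readouts, wrongly assuming that BUD4 affects only visibility. For sequential steps,

P(division) = P(clearance) × P(constriction given clearance) × P(separation given constriction).

Movies supply the first two factors, returning 1C reflects the product, and growth requires only eventual division. Any factor may depend on BUD4. Indeed, for unknown reasons, hyperactive Tem1 restores clearance and growth with either allele, but cytometric division only with the native truncation. Factors therefore cannot cross backgrounds, and one background cannot represent both. Measure all four outcomes under each allele, with unsuppressed controls, and report two estimates.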